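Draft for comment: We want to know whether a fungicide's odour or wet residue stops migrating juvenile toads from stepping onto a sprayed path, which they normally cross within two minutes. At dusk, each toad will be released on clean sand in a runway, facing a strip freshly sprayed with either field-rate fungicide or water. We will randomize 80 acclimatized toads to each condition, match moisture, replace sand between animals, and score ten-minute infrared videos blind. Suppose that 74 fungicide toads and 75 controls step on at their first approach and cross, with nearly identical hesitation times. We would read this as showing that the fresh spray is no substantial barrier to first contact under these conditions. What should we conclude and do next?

Let's walk one toad down the runway. It starts on clean sand at dusk, meets any odour before reaching the strip, and then puts its feet on wet residue. Smell could stop it at the edge, or irritation could turn it back after a step. Since 74 of 80 enter at first approach and cross without extra hesitation, neither seems to happen much.

Could we be hiding a real aversion? A newly released toad might flee across anything, but these are acclimatized, tested at their natural travelling time, and asked to do something they normally do promptly. Some handling effect remains possible, though nothing here points to it, and the claim is limited to these conditions. Dry toads might be drawn to wet ground, but moisture is matched, and a real sprayed path is wet too. Vapour drifting into the control runs could make the groups look alike, but it would do so by deterring both, and over nine in ten cross in each. Trails from earlier animals leave with the sand.

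As for the numbers, we have 92.5% against 93.75%, with an uncertainty of roughly eight or nine percentage points either way on the difference. That leaves room for mild deterrence, but hardly for a substantial barrier.

Now the toad reaches the far side, and it takes something with it. Its feet and probably its belly are wet with field-rate formulation. I know from amphibian biology that toads absorb water readily through their pelvic skin, and that juveniles have a lot of surface for their mass. Uptake could therefore continue well after a two-minute crossing, and an animal that looks fine when the video ends could sicken hours later. That is a risk, and these data show neither harm nor safety.

So I would confidently keep your conclusion that fresh spray is no substantial barrier to first contact under these conditions, with no further avoidance trials. Because the toads do not protect themselves, I would next house both groups individually on clean substrate, unrinsed, and compare condition and survival for several days after that single crossing.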